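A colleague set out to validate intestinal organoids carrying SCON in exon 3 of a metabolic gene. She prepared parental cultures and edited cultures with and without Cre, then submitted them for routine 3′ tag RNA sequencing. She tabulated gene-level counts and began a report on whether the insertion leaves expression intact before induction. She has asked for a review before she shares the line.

These counts cannot settle the question, even if they look normal. SCON's donor may join exon 4 directly, deleting exon 3's downstream piece while preserving the sequenced end. Affected loci can show this in a minority of molecules before recombination and almost all afterwards.

She should run qPCR across that piece's junction with exon 4 and across a distant junction, converting each to percent of parental with 100 × 2^(−ΔΔCt). A selective local deficit supports skipping. Some insertions behave well, and the odds are unknown, so hers needs testing. If losing the piece preserves the frame, she should move the insertion.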